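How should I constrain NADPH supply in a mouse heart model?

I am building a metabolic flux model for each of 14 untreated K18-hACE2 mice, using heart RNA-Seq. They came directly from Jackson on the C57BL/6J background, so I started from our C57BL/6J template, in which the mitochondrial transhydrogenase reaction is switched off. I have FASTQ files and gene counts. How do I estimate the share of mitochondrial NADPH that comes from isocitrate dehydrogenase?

Best answer: First find out whether that reaction should be off. If a mouse makes the transhydrogenase, NNT, your template will force its contribution onto other enzymes. This line has SJL/J ancestry, and a whole shipment can carry intact Nnt despite the C57BL/6J label. Even further backcrossing may leave carriers.

Your gene counts cannot decide this, because the deleted allele is still transcribed and the reference genome is itself C57BL/6J. Take exons 2 and 9 from a full-length Nnt transcript, checking that the latter falls inside the deletion. Search each animal's FASTQs with BBDuk for exact 31-base matches, counting each pair once.

If both exons are well supported, allow the reaction. If exon 9 is absent, calculate 0.5 × exon 2 count × the exon 9 to exon 2 ratio in comparable carrier libraries. Keep the reaction off only when that expectation is comfortably above five. Otherwise, treat the mouse as unknown until you have a PCR that distinguishes both alleles.

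Then estimate your shares separately by genotype. An intact allele makes NNT flux possible, but does not tell you its size.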